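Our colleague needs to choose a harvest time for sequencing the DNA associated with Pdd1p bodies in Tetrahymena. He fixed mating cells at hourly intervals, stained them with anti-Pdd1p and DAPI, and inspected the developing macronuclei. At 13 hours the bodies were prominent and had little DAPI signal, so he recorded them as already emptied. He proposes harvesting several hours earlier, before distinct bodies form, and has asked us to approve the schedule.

The schedule should wait, because it may skip the very stage he wants. DAPI-dim Pdd1p bodies stain intensely with anti-DNA antibody and probably hold concentrated DNA. Their darkness cannot date its loss. Repeating the series with another dye would not settle the matter, since the unexplained bias may affect that dye too.

He should restain the series with a sequence-independent antibody against double-stranded DNA, alongside anti-Pdd1p from another host and DAPI. After titrating to stable contrast, he should define bodies by Pdd1p and divide their mean signal by the nucleoplasm's, subtracting background from both. An antibody ratio above 1 would support enrichment even with a DAPI ratio below 1. The signal should resist RNase and be absent after DNase or without the anti-DNA antibody.

Parallel samples should undergo FISH for a repeated eliminated element, then Pdd1p staining. He can harvest when discrete bodies carry both antibody and FISH signals, probably around 12–14 hours. This evidence is qualitative and will not reveal whether the DNA has been excised, but it gives him a sounder basis for choosing the time.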